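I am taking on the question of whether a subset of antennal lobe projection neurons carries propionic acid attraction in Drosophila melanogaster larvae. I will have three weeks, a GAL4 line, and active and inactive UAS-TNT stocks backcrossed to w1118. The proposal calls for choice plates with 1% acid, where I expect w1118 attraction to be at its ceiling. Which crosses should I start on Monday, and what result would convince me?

Ordinarily I would compare GAL4 driving active TNT with GAL4 driving inactive TNT at the w1118 optimum, but that assumes the stocks behave like w1118. Under exactly these conditions, controls can lose attraction despite backcrossing. If the active stock itself is the cause, my two crosses would mimic a silencing effect. Background remnants or batch variation might be behind it instead, but I need active TNT without GAL4 either way.

On Monday, then, I will cross each TNT stock to both GAL4 and w1118. I will use 5% acid, which is workable here, whether or not it is the best dose.

All four genotypes will run together, with about 20 plates each and 50 foraging third instars per plate, aged 90–100 hours after egg laying. After five minutes I will score (odor − solvent)/(odor + solvent), then use ANOVA with post-hoc tests. I will also confirm that another driver with active TNT spares attraction.

I will accept that these neurons contribute at 5% only if silencing lowers preference relative to both driverless active TNT and GAL4 with inactive TNT.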